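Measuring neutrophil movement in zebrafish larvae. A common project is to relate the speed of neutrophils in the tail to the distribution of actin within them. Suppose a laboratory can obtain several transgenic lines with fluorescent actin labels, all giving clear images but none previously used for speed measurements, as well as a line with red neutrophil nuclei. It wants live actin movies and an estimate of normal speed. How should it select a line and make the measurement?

A speed taken from the best-looking line could describe cells altered by their label. In Drosophila pupal fat body, GMA-GFP and Utrophin-GFP can change speed despite labelling actin well. In zebrafish neutrophils this is a risk to test. LifeAct-GFP, which can label the fly cells with no detectable speed effect, is the first candidate, but it perturbs actin in some systems.

1. Breed siblings with red nuclei, with and without LifeAct-GFP.
2. Choose the largest acceptable bias in advance.
3. Film both groups at the same age, temperature, tail position and frame interval.
4. Track nuclei, correct errors, and average speeds within each larva.
5. Calculate the difference between group means and its confidence interval: difference ± t × √(s₁²/n₁ + s₂²/n₂). Here s is the standard deviation among larvae, n is their number, and t is the critical value with Welch's degrees of freedom.

Keep the line if the interval lies within the acceptable bias, and add larvae if it is inconclusive. If speed shifts, retest with lower expression or another reporter, or report speeds from reporter-free larvae.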